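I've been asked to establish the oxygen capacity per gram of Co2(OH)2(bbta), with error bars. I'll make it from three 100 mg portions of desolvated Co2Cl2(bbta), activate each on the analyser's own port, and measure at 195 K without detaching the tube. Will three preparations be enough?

The usual fear is air exposure after activation, but these samples never leave the port.

What concerns me is that all three will share one conversion step, of unspecified strength. Overdoing such a step can reduce good product every time. Lung organoids driven hard to mature can look convincingly converted yet yield few healthy cells, and nobody knows why.

Similarly, the published KOH route can remove chloride while making significant Co(OH)2, probably from cobalt torn off the linker. My replicates could then agree closely on a capacity that is too low.

Three can give a first estimate of scatter, provided each is pure. I'll give every portion three separate 24-hour soaks in 100 mL of fresh 1 M aqueous ammonia at room temperature, then three days of water washes. Since labs report conflicting results, I'll check each by diffraction and by chlorine, carbon and nitrogen analysis before averaging.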